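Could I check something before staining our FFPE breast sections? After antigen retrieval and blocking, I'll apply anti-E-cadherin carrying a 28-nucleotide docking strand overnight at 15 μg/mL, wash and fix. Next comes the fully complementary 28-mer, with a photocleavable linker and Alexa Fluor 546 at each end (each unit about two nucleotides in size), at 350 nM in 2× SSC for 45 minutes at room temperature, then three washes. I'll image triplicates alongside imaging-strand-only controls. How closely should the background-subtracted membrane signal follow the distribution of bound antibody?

The signal will track the antibody provided that docking strands are filled evenly and each duplex gives about the same light, so those are the things I would examine.

With two dyes on one strand, self-quenching is a fair concern. It needs the dyes to touch or come within a nanometre or two, which can happen on a flexible single strand. Once hybridised, though, 28 base pairs form a stiff rod about 9.5 nm long, holding them at opposite ends, and your short linkers cannot bridge that gap. Dyes on neighbouring antibodies may occasionally meet, but flattening the bright junctions would require a large share of them to be in contact, which is unlikely for dyes spaced out on antibodies and duplexes.

Incomplete hybridisation is the other possibility, since the end groups add bulk and fixation can modify bases. The groups sit outside the paired sequence, however, and a fully matched 28-mer in 2× SSC melts roughly 40°C or more above room temperature. At 350 nM, binding to accessible strands should take seconds to minutes, leaving ample time to penetrate a thin section, and the duplex will survive ordinary washes. Fixation may disable some docking strands, but that should dim the image fairly evenly. It would have to differ substantially between regions to alter the pattern.

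I would expect the background-subtracted membrane signal to follow bound antibody closely, and approximately in proportion, within your optical resolution and below detector saturation. You should see crisp junctional outlines in normal ducts and E-cadherin-positive tumour, with little in stroma. Your imaging-strand-only controls suit this question because they capture autofluorescence and direct sticking of the strand, while any nonspecifically bound antibody will still be reported as bound antibody. Go ahead as planned, keeping the strand and slides away from UV and strong light so the linkers stay intact.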